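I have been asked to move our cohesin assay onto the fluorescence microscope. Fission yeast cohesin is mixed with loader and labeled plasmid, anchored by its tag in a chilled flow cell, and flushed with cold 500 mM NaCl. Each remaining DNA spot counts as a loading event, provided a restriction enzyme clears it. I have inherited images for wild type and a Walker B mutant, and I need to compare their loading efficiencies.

What would a mutant spot mean? Without hydrolysis, cohesin and loader already encircle DNA in an intermediate that survives cold salt and releases cut DNA. These images cannot distinguish that from completed loading.

I need fresh chambers held at 32°C for 60 minutes in nucleotide-free 500 mM NaCl, which should empty the intermediate while loaded rings hold on. Then I will flush, count spots against no-nucleotide and cold controls, and cut last. Since these conditions come from beads, I will check the timing here and confirm that cohesin stays anchored.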